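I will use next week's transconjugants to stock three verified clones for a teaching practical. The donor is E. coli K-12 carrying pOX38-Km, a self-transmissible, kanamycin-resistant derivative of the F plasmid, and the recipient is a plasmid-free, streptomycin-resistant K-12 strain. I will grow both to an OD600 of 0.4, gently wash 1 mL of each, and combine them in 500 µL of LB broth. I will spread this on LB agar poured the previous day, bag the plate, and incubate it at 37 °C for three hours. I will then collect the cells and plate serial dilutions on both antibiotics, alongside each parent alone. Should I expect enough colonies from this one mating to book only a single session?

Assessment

Three clones is a very low bar, so I will start with how many cells are available. At an OD600 of 0.4, each millilitre holds roughly two hundred million E. coli. Transfer of pOX38-Km is derepressed, exponential cultures at 37 °C make F pili well, and a plasmid-free recipient has no surface exclusion. Even if only one recipient in ten thousand acquired the plasmid, which would be very poor for F, there would be about twenty thousand transconjugants.

The wet plate gives me brief pause. Half a millilitre on day-old agar inside a bag may not soak in quickly, leaving the cells suspended in a film. That would matter for plasmids with short, rigid pili that need a solid surface. F pili, however, are long, flexible and retractile, and they work well in broth. The mixture will contain nearly a billion cells per millilitre, so contacts should be frequent whether the film dries or not.

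Washing could shear some pili, but it is gentle, and pili regrow within minutes in warm LB. Transferring a plasmid of about 60 kilobases at roughly 45 kilobases per minute takes under two minutes. Three hours therefore leaves ample time for recovery, transfer and expression of kanamycin resistance before selection.

Could the colonies be mutant donors instead? Spontaneous streptomycin resistance occurs in around one cell per billion or fewer, so the whole mating should contain a few such cells at most, against what will probably be millions of transconjugants. Plating each parent alone will expose any unexpected background, and the serial dilutions should provide well-separated colonies to pick and verify.

Yes, I would expect far more colonies than the practical needs, and I am very confident of that because the margin spans several orders of magnitude. Book the single session and carry out the mating as described.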